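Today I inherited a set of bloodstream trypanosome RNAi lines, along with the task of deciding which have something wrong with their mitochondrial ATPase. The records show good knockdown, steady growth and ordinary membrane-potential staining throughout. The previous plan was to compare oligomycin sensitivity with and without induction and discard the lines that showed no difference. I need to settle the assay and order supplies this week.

I would risk discarding real defects that way. A small remnant of the enzyme can sustain the potential, and even a strong knockdown may become only about twice as sensitive to oligomycin. A weaker one could look like replicate scatter.

I should target the ADP/ATP carrier, which delivers the enzyme's substrate. With carboxyatractyloside, strong depletion can lower the EC50 by an order of magnitude or more. That rests on little evidence, so I will first compare both drugs on a known subunit knockdown and the parent, with and without inducer. I must budget for millimolar doses and check that they dissolve.

After roughly four days of induction, I will put each induced and uninduced pair on one plate, with ten threefold-spaced doses and separate untreated controls. Resazurin curves will give me uninduced EC50 over induced EC50, and parental log ratios will set the cutoff.

Since supply defects could also score, hits will need blue native blots, a carrier blot and a safranin O test of ATP-driven polarization.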